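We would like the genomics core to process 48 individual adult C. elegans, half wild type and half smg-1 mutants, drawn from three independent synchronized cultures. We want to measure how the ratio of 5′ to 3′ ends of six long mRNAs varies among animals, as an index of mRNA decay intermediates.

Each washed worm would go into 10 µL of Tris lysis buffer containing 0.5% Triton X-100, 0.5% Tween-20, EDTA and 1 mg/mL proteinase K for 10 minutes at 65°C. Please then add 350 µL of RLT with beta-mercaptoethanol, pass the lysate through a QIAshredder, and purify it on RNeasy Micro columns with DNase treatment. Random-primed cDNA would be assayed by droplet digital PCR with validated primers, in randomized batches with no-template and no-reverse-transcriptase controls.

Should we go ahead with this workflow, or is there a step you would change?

The quantity being measured is partly degraded RNA, so I care most about what happens between picking a worm and stopping its enzymes. Here that interval includes ten minutes at 65°C in mild detergents, with guanidine and reducing agent arriving only afterward.

I can see why the digestion is there, since the cuticle resists lysis and proteinase K opens it conveniently. But proteinase K needs time to destroy nucleases, and Triton and Tween release them without unfolding them. EDTA limits metal-catalyzed cleavage and inhibits some enzymes, yet many RNases need no metal. Gut contents could therefore reach the mRNA while still active. A lysate like this can give perfectly good short amplicons, but that would not tell me it preserves the balance between transcript ends.

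Random priming and digital PCR offer some protection, because a single break in the middle leaves both targets countable. Heavier cutting is different, as trimming from new ends and loss of short fragments on the column can remove the targets unequally. If worms open at different speeds, I would expect that damage to vary among tubes and resemble variation among animals. It could also obscure the smg-1 effect, since real decay intermediates are probably a small share of each transcript.

I am less worried about genomic DNA, given the DNase and controls without reverse transcriptase, or about batch effects, given the randomization. Those safeguards cannot reveal damage during lysis, though, and RLT cannot undo it. I am unsure how large the damage would be, but fairly confident that this is the step to change.

I would snap-freeze each washed worm, crush it frozen, and let it thaw in RLT with beta-mercaptoethanol, keeping the rest of the workflow. Before using the 48, I would process spare worms this way and also carry worm-sized aliquots of one pooled lysate through the columns and assays. If single worms yield enough copies and the aliquots scatter clearly less than the animals, I would go ahead.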